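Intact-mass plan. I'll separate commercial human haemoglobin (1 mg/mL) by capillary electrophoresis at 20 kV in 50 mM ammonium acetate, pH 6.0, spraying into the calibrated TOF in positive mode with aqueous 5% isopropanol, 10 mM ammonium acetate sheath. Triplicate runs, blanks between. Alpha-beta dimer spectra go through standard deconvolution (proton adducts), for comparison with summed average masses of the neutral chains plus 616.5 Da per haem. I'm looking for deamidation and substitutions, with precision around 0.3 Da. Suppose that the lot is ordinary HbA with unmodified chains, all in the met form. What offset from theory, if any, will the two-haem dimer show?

Imagine we finish with good calibration, clean blanks and three matching runs, yet the dimer mass disagrees with theory. Working backwards, we need something that repeats exactly and that a calibrant cannot reveal.

We could suspect retained water or salt. Those add about 18 Da for water, 17 for ammonia or 22 for sodium, and poor desolvation could drag a centroid upwards. With volatile buffer and adequate declustering, though, we should be able to pick out the bare dimer. The water bound to met iron is normally lost on the way in.

That leaves the charge bookkeeping. Deconvolution assumes that an ion of charge z carries z extra protons, and subtracts their mass. Our 616.5 Da haem is neutral when it contains Fe(II), because the porphyrin dianion balances the iron. With Fe(III), it weighs practically the same but carries one positive charge. Two met haems therefore supply two charges, and a 12+ dimer needs only ten extra protons relative to our neutral chains. The software subtracts twelve. We lose 2 × 1.008 Da at every charge state, so the whole series looks consistent. This follows directly from the stated composition and is nearly seven times our precision.

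Could reduction in the source cancel it? We would need most of the iron converted to Fe(II), and positive electrospray tends to oxidise, so that is unlikely.

We should therefore expect the dimer about 2.0 Da below theory, roughly 32,224.6 against 32,226.6 Da, with perfectly normal chains. We could mistake that for a substitution, while one deamidation would read as −1 Da and two would appear to match theory. We should use 615.5 Da per ferric haem in the comparison, or model the ion as carrying z − 2 protons. As a check, haem-free chains run under denaturing conditions should match their theoretical masses.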